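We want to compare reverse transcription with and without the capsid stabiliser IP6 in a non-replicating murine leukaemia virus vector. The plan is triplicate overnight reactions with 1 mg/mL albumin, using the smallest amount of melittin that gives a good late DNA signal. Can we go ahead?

**Best answer:** Your endpoint can't distinguish an unnecessary component from one that has a backup. Whenever something else preserves the outcome, the omitted component gets too little credit. A protein that holds its partner at two sites still passes a binding test after one site is broken.

With minimal melittin, residual envelope might keep your cores together, making IP6 look irrelevant. That is the proposed reason why HIV-1, at 50 nM capsid protein, can make late DNA without added IP6 below about 2.5 µg/mL melittin. Your vector needs its own check.

So don't choose the dose by signal alone. Fix particle input and test 1–20 µg/mL, centred near 10, with and without 40 µM IP6 throughout. If IP6 dependence appears, pick a dose where it has plateaued and supplemented yield is still good.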